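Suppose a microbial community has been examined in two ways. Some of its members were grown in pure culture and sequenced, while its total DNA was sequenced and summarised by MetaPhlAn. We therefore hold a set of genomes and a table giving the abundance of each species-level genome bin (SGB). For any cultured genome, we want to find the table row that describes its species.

Whole-genome similarity gives genome g a label, A(g). Its reads, however, enter the table through marker detection, under M(g). Sharing a database does not force A(g) = M(g). Because relatives share markers, whole bins can disagree, however strong their matches.

The join requires M(g), so compute it by simulating reads from g and profiling them exactly like the metagenomes. Any bin could disagree, so sample every bin. Relabel those that consistently return one alternative, and test all members where answers vary. Since M(g) needs no whole-genome match, it can also rescue genomes failing the similarity cutoff.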